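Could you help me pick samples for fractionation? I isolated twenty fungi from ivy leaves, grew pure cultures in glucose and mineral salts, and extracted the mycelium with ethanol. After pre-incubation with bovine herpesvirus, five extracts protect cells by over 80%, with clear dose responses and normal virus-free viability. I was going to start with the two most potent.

Go ahead with those two. Potency can mislead with alcoholic extracts of green tissue, where traces of the chlorophyll breakdown product pheophorbide A may supply all the protection against an enveloped virus. Reports on that are mixed, so check it with pure pigment if you ever extract the ivy itself. Your material, however, is fungus grown on sugar and salts, with no source of chlorophyll and therefore no pigment contribution to subtract. Confirm the ranking in an independent run, partition both extracts between ethyl acetate and water, and follow the non-toxic activity.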